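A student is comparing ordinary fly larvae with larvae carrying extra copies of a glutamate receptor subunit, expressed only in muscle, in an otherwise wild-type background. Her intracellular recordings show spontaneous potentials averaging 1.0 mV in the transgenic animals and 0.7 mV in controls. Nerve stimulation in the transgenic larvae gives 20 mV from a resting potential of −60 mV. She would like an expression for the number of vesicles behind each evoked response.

Begin with one vesicle, which depolarizes the muscle by q. If a spontaneous event contains k vesicles on average, the mean mini is about kq. A stimulus releasing m vesicles would give mq under linear summation, so the ratio of evoked to miniature amplitude is m/k.

At hyperexcitable terminals, k can apparently exceed one even in tetrodotoxin. There, q must be read from the first evoked peak after lowering calcium until most stimuli fail. In these larvae, however, the change is confined to muscle receptors. Extra receptors increase the response to each vesicle, raising q for spontaneous and evoked release alike. Thus k remains about one, and the transgenic mean mini of 1.0 mV is the right divisor.

Next, allow for driving force. Let D be reversal potential minus resting potential. Depolarization V leaves a fraction 1 − V/D of that force, so V ≈ mq(1 − V/D). Rearranging gives m = V/[q(1 − V/D)].

With reversal near 0 mV, D is 60 mV, and m = 20/[1.0 × (1 − 20/60)], or about 30 vesicles.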